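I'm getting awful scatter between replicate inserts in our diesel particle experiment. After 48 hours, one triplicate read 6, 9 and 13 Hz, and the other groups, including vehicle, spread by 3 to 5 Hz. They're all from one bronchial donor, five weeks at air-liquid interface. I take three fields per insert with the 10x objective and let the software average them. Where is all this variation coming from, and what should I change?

My best bet is that three fields are too few for a patchy culture, with uneven mucus adding to the differences. Since vehicle scatters too, look at the measurement before blaming the diesel. Temperature is the next suspect, followed by software averaging in background or picking harmonics.

To separate these, film ten fields on each of three vehicle inserts, returning to the first field at the end. Large differences within inserts point to sampling, while drift in the repeated field suggests temperature or drying. Also check kymographs from your 6 and 13 Hz videos by hand, since a near doubling could be a harmonic.

Next time, wash apically with warm PBS for ten minutes the day before dosing, since washing afterwards removes particles. Equilibrate for 15 to 20 minutes in a humidified 37°C chamber, then film eight to ten preset fields away from the edge, at 120 frames per second or more. Use 20x if available, take the median of moving pixels only, and report active area too. Express each insert relative to its own baseline, and sonicate the particles just before dosing, as clumping could explain your worst triplet.

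If inserts still differ consistently, the variation is probably biological. Exclude poorly ciliated ones before dosing, balance groups by baseline frequency, and use five or six per group, keeping the insert as your replicate.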